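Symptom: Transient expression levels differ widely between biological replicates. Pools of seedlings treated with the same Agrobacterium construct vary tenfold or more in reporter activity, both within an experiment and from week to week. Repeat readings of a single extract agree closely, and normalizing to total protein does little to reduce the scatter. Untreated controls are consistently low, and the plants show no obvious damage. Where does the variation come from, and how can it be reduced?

Most likely it comes from uneven Agrobacterium delivery. Your repeat readings largely clear the assay, and total protein cannot correct for how many cells were transformed.

Put a second, constitutive reporter on the same T-DNA and use the ratio, such as firefly to Renilla luciferase. Use intron-containing reporters to exclude bacterial expression. If the ratio tightens, delivery was responsible.

For scatter within experiments, use seedlings of matched age and size, one inoculum, and identical vacuum and surfactant treatment. Pool 10 to 20 seedlings, with at least four randomized pools per treatment.

For weekly drift, standardize culture growth phase, final OD600 (around 0.5), acetosyringone induction (200 µM), co-cultivation temperature (about 22 °C) and harvest time. Include a reference construct every time, and analyze log-transformed values with experiment as a block.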